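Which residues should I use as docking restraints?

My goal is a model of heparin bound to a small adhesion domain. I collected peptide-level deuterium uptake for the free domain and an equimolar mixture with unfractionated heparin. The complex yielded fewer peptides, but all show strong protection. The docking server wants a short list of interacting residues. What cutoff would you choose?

No cutoff will reliably rescue those data. Long chains bind multiple proteins, so even equimolar heparin can blanket a domain with protection and cost you peptides.

Remeasure at five proteins per chain, alongside 2:1 and no heparin, labeling for at most 30 seconds. Heparin in mg/mL is protein µM × chain kDa / (1000 × ratio). Titrate to the smallest amount giving reproducible, localized protection with good coverage, and draw restraints from positive patches there. Findings vary between labs, so check that your footprint really narrows before docking.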